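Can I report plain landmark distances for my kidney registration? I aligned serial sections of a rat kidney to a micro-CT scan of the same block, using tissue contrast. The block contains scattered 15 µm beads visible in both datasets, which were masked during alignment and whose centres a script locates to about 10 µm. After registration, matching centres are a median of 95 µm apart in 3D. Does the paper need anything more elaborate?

You can report those distances as target registration error. For each bead, take its section position p, apply your estimated mapping T, and calculate |T(p) − a|, where a is its centre in the scan. Convert to micrometres and give the median, an upper percentile and the number of beads.

This measure becomes misleading when a person identifies corresponding anatomy by eye. She may repeatedly choose the wrong spot or section, and her error can outweigh the software's. In that situation, you would have both her and the software process a stack simulated with known transforms, so that each could be scored separately.

Your correspondences come from physical beads located by a script, with an uncertainty far below the distance you measured. Because you masked them, they are also independent of the fit. The 95 µm therefore mainly reflects registration, and there is no annotator to calibrate.

Include a map of the beads, since the estimate applies to the regions they cover, and show a representative overlay.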